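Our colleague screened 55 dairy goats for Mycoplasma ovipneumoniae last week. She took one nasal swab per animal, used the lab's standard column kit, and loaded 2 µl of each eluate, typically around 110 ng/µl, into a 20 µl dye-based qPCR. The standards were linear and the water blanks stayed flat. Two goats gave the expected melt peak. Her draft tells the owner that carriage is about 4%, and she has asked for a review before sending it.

Reporting 4% could present a widely infected herd as nearly clear. Good standards show that the assay works on clean DNA, but nasal extracts can suppress amplification completely despite column purification. Her reactions hold over 200 ng of total DNA, which is a warning sign, though not a validated cutoff.

She should repeat all 55 extracts side by side, neat and diluted tenfold, and score a goat positive if either well gives the right melt peak. The 53 negatives matter most, because the worst affected samples would be among them. Where both wells amplify, diluted Cq minus neat Cq should be near 3.3, and a clearly smaller gap indicates inhibition.

In sheep, this step can yield several times as many positives. The evidence is narrow and goats may differ, so she should compare her dilution-only and neat-only counts. If dilution rescues nothing and the gaps are normal, neat DNA is fine.

Either way, her figure describes detectable nasal shedding. To estimate carriage, she should swab the nasopharynx, since nasal testing can miss most carriers even after dilution.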